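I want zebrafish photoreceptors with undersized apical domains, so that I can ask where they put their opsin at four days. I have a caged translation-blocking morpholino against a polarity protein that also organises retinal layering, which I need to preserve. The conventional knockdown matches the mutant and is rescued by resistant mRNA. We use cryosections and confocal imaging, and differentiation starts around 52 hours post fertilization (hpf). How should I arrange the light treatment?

Off-target effects are the usual concern with a morpholino, but your mutant comparison and rescue largely answer that.

I would think more about the fact that your switch controls synthesis, while your experiment requires absence. Whenever a molecule has been doing an earlier job, some is on hand when production stops, and function continues until that supply runs low. Your retina already contains the polarity protein for layering. After the light, the morpholino has to come free and find its message, and the old protein has to decay. If you irradiate shortly before differentiation, you will get nearly normal apical domains, and might conclude that opsin delivery tolerates a defect that you never produced.

Irradiate at about 30 hpf, some 22 hours ahead. For these polarity proteins even 42 hpf gives little or no phenotype. Slow protein loss is probably responsible, although the timing is empirical and rests on limited evidence. It will feel wrong to uncage during the stage you want to protect, but layering largely survives.

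Pilot 24, 30, 36 and 42 hpf, keeping injected, unirradiated siblings until fixation, and take the latest time that gives clearly shortened apical domains in a layered retina. Count photoreceptors too, since you may lose half or more of the rods. Then score opsin in the cells that have differentiated, using that uncaging time throughout.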